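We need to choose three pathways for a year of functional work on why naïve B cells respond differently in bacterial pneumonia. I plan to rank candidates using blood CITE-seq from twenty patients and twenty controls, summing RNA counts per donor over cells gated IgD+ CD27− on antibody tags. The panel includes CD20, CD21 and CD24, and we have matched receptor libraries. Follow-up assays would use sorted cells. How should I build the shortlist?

Your naïve population is defined by just two antibody tags, and the whole ranking depends on that definition. In human blood CITE-seq, close to a third of this gate can be memory cells by combined RNA, protein and receptor criteria. Because the proportion can change with disease, your best pathway could simply reflect more memory cells in one group. Labs get different results, with fluorescence-sorted fractions appearing far cleaner for unknown reasons, so establish what your gate contains before ranking anything.

First, make sure CD27 separates out an IgD+ CD27+ population under conventional gating. Use a fluorescence-minus-one control when setting up the follow-up sort. A tidy plot of these markers still cannot verify identity.

Second, and most important, open the receptor libraries for a few patients and a few controls. Tabulate isotype and mutations for each heavy chain in the gate, alongside memory cells as a positive control. You need both measures because memory cells can be unswitched. Do not call contamination from light mutation alone. If both groups are unswitched and almost germline, keep the gate and rank as planned.

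Third, if memory-like receptors are frequent, revisit the staining and then try curved gates around the CD20-low/mid, CD24-low/mid, CD21-mid cells within your naïve population.

Fourth, compare purity and recovery before and after. In software, this can clear about a third of the contaminants without weakening their association with disease. It also discards cells, possibly ones relevant to pneumonia, and it is unproven on a sorter.

Fifth, if the groups differ in contamination, calculate each donor's memory fraction. Rerun the expression model with that fraction as a covariate, or rebuild the donor sums from cells classified as naïve by all three data types.

Choose your three pathways from those that hold up in that analysis.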